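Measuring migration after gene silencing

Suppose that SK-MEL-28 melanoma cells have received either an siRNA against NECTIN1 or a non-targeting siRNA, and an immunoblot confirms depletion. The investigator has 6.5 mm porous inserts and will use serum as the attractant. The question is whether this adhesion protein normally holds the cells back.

Junctions can restrain only those cells that have formed them. Controls that are scattered, or exposed to attractant straight after trypsinisation, can travel as readily as depleted cells and conceal the effect. Therefore, build the cell layer first. Plate 40,000 washed cells per insert and rest them for 12 hours with serum-free medium on both sides, omitting insulin and IGF1. Verify on a spare control that α-catenin marks the cell borders. Next, transfer the inserts gently to 10% serum, fix after 6–24 hours according to the line's speed, and divide knockdown counts by matched control counts.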